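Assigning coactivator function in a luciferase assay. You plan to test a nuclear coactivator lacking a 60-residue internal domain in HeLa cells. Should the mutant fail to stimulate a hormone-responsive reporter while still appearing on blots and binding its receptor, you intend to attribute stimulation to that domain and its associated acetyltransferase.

Risk: Those controls cannot locate the activity. Removing a long stretch can disable a function housed in intact sequence nearby. The demonstrated case is a single adenoviral E1A activity, measured by reporters in a single cell line. Apply the same caution to your coactivator.

Action: First make contiguous deletions of 10 to 25 residues across the domain and, crucially, both flanks. Include wild-type and empty-vector controls. Within compact folds, use surface substitutions.

Next, trim from either terminus and assay tagged fragments missing the domain, checking that their specificity is unchanged.

Finally, refill any inactivating small deletion, especially between domains, with unrelated or scrambled sequence of matching length. Score each function separately. Rescue suggests spacing, while failure with normal expression and localization suggests a sequence requirement.

Interpretation: An active, specific fragment means the domain is nonessential. If only a flanking deletion is inactive and the fragment carries that flank, move the assignment there. If all fragments fail, seek evidence from the internal deletions and their replacements. Until then, record "inactive mutant" and leave the acetyltransferase out.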